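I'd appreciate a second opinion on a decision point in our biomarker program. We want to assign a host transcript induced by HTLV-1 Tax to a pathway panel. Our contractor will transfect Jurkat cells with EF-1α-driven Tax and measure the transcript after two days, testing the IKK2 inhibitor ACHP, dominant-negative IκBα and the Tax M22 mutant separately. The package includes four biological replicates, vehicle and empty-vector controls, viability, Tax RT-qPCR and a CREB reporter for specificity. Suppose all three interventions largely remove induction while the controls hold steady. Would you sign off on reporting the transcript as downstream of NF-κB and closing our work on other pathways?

Three different interventions agreeing is persuasive at first sight. An off-target effect of ACHP wouldn't explain the IκBα result, steady viability makes toxicity unlikely, and empty vector covers transfection itself. What could still mislead you is something all three share besides blocking the route from NF-κB to your transcript.

The obvious candidate is the amount of Tax. Using EF-1α reduces concern about an NF-κB-responsive promoter, and RT-qPCR confirms that the message is steady. But nothing here measures Tax protein. Tax binds the IKK complex and is heavily modified in the course of that signaling, and NF-κB changes much of a T cell's physiology, so its accumulation could depend on the pathway it activates, a point on which results vary between laboratories. The inhibitor and dominant-negative IκBα would then both lower Tax protein, and M22 would fail to sustain its own level. A transcript driven by Tax through another pathway would fall in all three arms while Tax RNA stayed flat.

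Does the CREB reporter exclude that? It shows that some functional Tax remains, which makes complete loss unlikely. However, a sensitive reporter can be near saturation at Tax levels too low to induce a chromosomal gene. Without a dose curve, a steady signal doesn't establish equal protein.

NF-κB dependence may well be the right answer, but I consider reduced Tax protein a real enough alternative that I wouldn't sign off or close the other pathways yet. Ask the contractor for a quantitative Tax immunoblot in every arm at the time of harvest. If protein is comparable, report the transcript as downstream of NF-κB. If it falls, titrate the plasmid to compare blocked and unblocked cells at matched Tax protein, and make the assignment only if induction is still lost.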